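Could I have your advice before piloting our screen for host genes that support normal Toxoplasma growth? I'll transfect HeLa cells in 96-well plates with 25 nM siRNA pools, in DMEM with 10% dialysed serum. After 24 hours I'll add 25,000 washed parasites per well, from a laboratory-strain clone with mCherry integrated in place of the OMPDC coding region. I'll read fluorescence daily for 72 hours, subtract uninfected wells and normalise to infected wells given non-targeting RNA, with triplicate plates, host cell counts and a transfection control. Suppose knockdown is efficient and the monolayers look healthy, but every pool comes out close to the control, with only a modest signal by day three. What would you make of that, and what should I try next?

Let's start with how our parasite differs from its parent. We might worry that making mCherry slows it down, but that burden is usually small and is shared by test and control wells. The larger difference is the gene it replaced. OMPDC encodes orotidine 5′-monophosphate decarboxylase, which Toxoplasma needs to make pyrimidines. Without it, the parasite depends on salvage and needs added uracil to replicate.

Now we follow it into the plate. DMEM has no uracil, dialysis removes small molecules from the serum, and washing removes any supplement carried over from the stock culture. The host cell cannot supply enough to compensate. Our parasites will invade and then stall, with at most a little division on their reserves. The modest fluorescence would come mostly from the inoculum, and the monolayers would look suspiciously healthy after three days with 25,000 parasites per well.

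Would normalising to non-targeting RNA cancel this? It could cancel a mild growth penalty, but here the control is arrested too. Removing a host factor cannot reduce growth that is not happening, so the ratios sit near one however efficient the knockdown is.

We should therefore read the flat result as pyrimidine starvation, which says almost nothing about whether these host genes support growth. Before screening, we should compare infected wells with and without roughly 200 to 250 μM uracil, following fluorescence and counting parasites per vacuole at 24 to 36 hours. We expect mostly single parasites or pairs without uracil, and rosettes and a rising signal with it. We can then keep uracil present throughout and adjust the inoculum and reading time to precede monolayer lysis. Since the aim is normal growth, a fluorescent line with intact OMPDC would be the better screening strain, or at least the one in which we confirm hits.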